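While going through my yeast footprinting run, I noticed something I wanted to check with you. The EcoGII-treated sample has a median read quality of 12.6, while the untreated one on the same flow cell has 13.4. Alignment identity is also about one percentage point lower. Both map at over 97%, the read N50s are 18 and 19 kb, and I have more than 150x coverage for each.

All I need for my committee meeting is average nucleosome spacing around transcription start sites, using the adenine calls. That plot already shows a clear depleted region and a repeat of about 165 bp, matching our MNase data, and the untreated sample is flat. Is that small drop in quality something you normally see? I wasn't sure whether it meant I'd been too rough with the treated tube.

Yes, that small drop is normal after EcoGII treatment, and it doesn't suggest you were rough with the tube. Methylated adenines change the current as DNA passes through the pore, and the basecaller is less accurate on DNA that carries so many of them. Slightly lower quality and identity are the expected side effects of successful labelling.

Rough handling would mainly show up as shorter reads, and your N50s of 18 and 19 kb are essentially the same. With over 97% mapping and 150x coverage, a one point loss in identity won't affect average spacing. The 165 bp repeat is right for budding yeast and agrees with your MNase data, while the flat untreated sample shows that the pattern comes from the enzyme. There is nothing to repeat or basecall again.

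For the committee, I'd present it this way:

- Plot the treated and untreated samples on the same axes, with genes oriented by strand, from about 500 bp upstream to 1 kb downstream of the start site.
- Show the fraction of adenines called methylated, using the same threshold for both samples, so that AT-rich promoters don't look more accessible simply because they contain more adenines.
- Add the MNase profile underneath, and point out that its peaks should line up with your troughs, since EcoGII marks the DNA between nucleosomes.

If anyone asks about quality, you can say that dense adenine methylation slightly lowers basecalling accuracy, while read length and mapping rate were comparable between samples.

For future runs, keep the same protocol, but glance at the fraction of reads in the fail folder if you label more heavily. The most methylated molecules tend to score lowest, so a strict quality filter can preferentially remove them. Your current plot is ready to use.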